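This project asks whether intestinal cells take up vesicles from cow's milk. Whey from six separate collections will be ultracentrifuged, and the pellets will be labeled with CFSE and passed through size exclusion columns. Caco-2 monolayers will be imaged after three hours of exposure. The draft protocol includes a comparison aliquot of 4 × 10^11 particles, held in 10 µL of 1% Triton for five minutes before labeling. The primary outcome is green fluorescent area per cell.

The detergent aliquot will count as a blank only after we show that its labeled particles are gone. CFSE reacts with protein amines, and the column separates by size. Surviving vesicles, co-pelleted casein or aggregates formed during lysis could therefore keep its signal near the untreated level. Evidence for this comes mainly from one tumor vesicle source, so these steps are precautions to be tested in milk.

1. We will estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count, assuming 100 nm vesicles. The draft gives 2.5, which may be marginal, so we will pilot larger volumes and longer incubations.

2. As the deciding check, treated and untreated eluates will undergo particle counting, fluorescence measurement and electron microscopy. Surviving bilayers will indicate incomplete lysis and prompt stronger treatment. Fluorescent particles without bilayers will suggest aggregates and prompt density gradient purification, after which we will repeat the comparison.

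3. Buffer, dye-only and identically processed unconditioned-medium controls will test autofluorescence, dye carryover and medium particles. Low readings cannot exclude aggregates from the milk itself.

4. Cells will receive equal eluate volumes from equal starting material, since matching particle counts afterward would cancel any loss. A dilution series will establish whether a substantial drop is detectable.

5. We will measure area above a threshold set from the blanks, omitting large autofluorescent debris. Residual signal will be 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across collections.

A low residual will support a detergent-sensitive source. A high one will leave the vesicular origin unproven without disproving uptake, and a nonsignificant difference will not exclude a partial reduction. While the cause of any persistent signal remains unknown, the outcome will be described as cell-associated CFSE-labeled material.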